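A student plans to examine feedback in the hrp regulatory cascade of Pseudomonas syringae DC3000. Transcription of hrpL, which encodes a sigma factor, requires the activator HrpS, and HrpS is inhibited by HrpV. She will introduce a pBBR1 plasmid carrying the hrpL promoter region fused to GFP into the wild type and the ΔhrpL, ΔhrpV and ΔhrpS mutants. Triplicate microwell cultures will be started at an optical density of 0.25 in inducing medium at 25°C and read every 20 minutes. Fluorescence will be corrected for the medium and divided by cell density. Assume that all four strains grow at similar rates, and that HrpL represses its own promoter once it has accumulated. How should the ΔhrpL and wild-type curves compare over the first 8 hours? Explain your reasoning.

What I am really measuring is mature GFP per unit of cell density. That reflects promoter activity accumulated over time, multiplied by plasmid dosage and reduced by dilution through growth. The promoter depends on HrpS and does not need HrpL to fire, so both strains should switch it on in inducing medium.

Could the plasmid create a difference by itself? The ΔhrpL strain would need to carry consistently more copies than the wild type. Both have the same replicon and grow at similar rates, and I see no reason for HrpL to control pBBR1 replication. Extra promoter copies might dilute the repression, but pBBR1 has a modest copy number, so I would expect at most a narrower gap, with its direction unchanged.

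I also wonder about GFP stability. Existing protein persists after transcription slows, so repression will appear as a shallower slope, and maturation will delay it by roughly tens of minutes. That blurs the timing but leaves plenty of room within 8 hours. Pyoverdine or other cellular fluorescence would survive a medium correction, but the ΔhrpS strain gives me a useful estimate of that background. If there were no feedback at all, these shared effects would leave the ΔhrpL and wild-type curves essentially superimposed.

I therefore expect the curves to start together and rise similarly at first, while the wild type has too little HrpL to repress. Once HrpL accumulates, probably within the first few hours, the wild-type curve should flatten relative to ΔhrpL, which keeps climbing and is clearly higher by 8 hours. The wild-type signal need not fall, and the final ratio will not be an exact measure of repression at the chromosomal gene, but the widening gap is the expected signature of negative autoregulation.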